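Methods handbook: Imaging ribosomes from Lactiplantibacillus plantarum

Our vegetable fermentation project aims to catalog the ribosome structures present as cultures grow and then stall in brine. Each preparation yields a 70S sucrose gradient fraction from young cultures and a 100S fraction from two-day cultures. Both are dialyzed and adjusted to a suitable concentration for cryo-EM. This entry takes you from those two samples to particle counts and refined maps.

1. Screen both samples after dialysis, and budget collection time for dimers in each. This matters most, because processing the 70S sample as pure monomers could discard many real 100S particles. This organism has long hibernation promoting factor (HPF), which pairs with itself. A ribosome bearing an HPF dimer sediments at 70S and probably uses the unoccupied binding domain to take up a vacant ribosome later. Yield should depend on the HPF-to-ribosome ratio, with excess HPF favoring monomers again.

2. Make any dimer-free control from a strain deleted for HPF or its C-terminal dimerization domain. Using wild-type 70S as a baseline would write off authentic dimers.

3. Count dimers (D) and monomers (M) manually in part of each dataset, and calculate 2D/(2D+M). Each dimer counts twice because it holds two ribosomes. The result describes the grid and may differ from the culture.

4. Compare automatic picks with your annotations. The sparse middle of a dimer pushes picks off center, and monomers can survive both 2D and 3D classification. If so, pick manually. Newer pickers or partner searches may work, but need the same check.

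5. Verify a recurring 30S–30S contact, which random neighbors lack. Allow several classes, since the halves can rotate by tens of degrees.

6. Classify all dimers together, preserving their sample of origin. Pool them only if origins mix across classes, which indicates shared structures.

7. Apply a soft mask to one ribosome or subunit during refinement. Movement between the halves leaves whole-dimer maps much blurrier.

8. Follow up dimers in the 70S sample with a repeat gradient and an HPF immunoblot or mass spectrometry. A new 100S peak places their formation before freezing. These checks are worthwhile because the expectation comes from one protocol in Lactococcus lactis. Do not carry it over to Escherichia coli and its relatives, which use ribosome modulation factor and short HPF.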